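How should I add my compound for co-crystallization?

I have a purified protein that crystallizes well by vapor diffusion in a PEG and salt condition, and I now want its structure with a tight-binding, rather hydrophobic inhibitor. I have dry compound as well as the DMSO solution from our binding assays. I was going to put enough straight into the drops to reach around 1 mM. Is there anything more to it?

Watch what the compound does after it enters the drop. A transparent stock only proves solubility in DMSO. After roughly tenfold dilution into salty liquid, a hydrophobic inhibitor can precipitate so heavily that no crystals form. Switching the stock solvent can rescue this, so I would try two from the outset.

1. Make an alternative vehicle of 25% Cremophor EL (also sold as Kolliphor EL), 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0. Per milliliter, measure 250 µl, 245 µl and 400 µl of the first three, plus 5 µl of 1 M Tris and 100 µl water.
2. Bring the dry inhibitor to 10 mM in it. Divide 100,000 by the molecular weight to get the microliters needed for each milligram. Have a 10 mM DMSO stock ready too.
3. For each drop, combine 1 µl protein at around 10 mg/ml with 1 µl well solution, and finish with 0.2 µl of either stock. The alternative gives approximately 0.9 mM ligand, 2.3% Cremophor, 2.2% ethanol and 3.6% PEG 400.
4. Give each solvent two controls. One omits protein, and cloudiness there points to insoluble ligand. The other omits ligand, and cloudiness there suggests that the protein tolerates the vehicle or reservoir badly.
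5. Equilibrate everything against your known condition and compare the drops.
6. Verify binding with an omit map, as handsome crystals can still be empty.

If DMSO produces the complex, carry on with it. If it produces sludge, pursue the other vehicle before dropping the concentration, because less ligand can mean lower occupancy.

Cremophor probably works through micelles, which may also reduce the free ligand available. The evidence is slim and does not show which ingredients matter or whether these ratios are best, so rely on your own plate to choose.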